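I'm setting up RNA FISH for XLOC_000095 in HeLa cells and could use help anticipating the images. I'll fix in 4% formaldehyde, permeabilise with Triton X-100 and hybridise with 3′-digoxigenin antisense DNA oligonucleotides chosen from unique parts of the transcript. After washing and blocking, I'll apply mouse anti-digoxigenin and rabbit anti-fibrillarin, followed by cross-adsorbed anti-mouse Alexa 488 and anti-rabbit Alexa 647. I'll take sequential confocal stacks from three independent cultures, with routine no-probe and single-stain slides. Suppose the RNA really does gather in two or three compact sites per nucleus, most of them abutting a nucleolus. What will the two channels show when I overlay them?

I first wonder whether the procedure could paint nucleolar edges green by itself. Nucleoli are packed with ribosomal RNA and can retain oligonucleotides, which a no-probe slide would not reveal. But unique sequences and ordinary stringent washes should leave little binding, and that would tend to give a haze or rim across most nucleoli. It would have to rival the concentrated target to obscure two or three discrete spots, which seems unlikely. Cross-adsorbed secondaries and sequential imaging of well-separated dyes also leave little opportunity for fibrillarin to appear green.

Next I weigh the available signal. Each oligonucleotide carries only one digoxigenin, so single transcripts may be faint. However, as a rough illustration, ten transcripts with ten bound probes each would put several hundred fluorophores in one spot after antibody detection. That is readily visible, and the probe and antibodies should be in large excess.

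Finally I compare sizes. HeLa nucleoli are roughly 2 to 5 μm across, against confocal resolution of about 0.25 μm laterally and 0.7 μm axially. Fibrillarin occupies the dense fibrillar component inside the nucleolus, so a site touching the outer surface can sit a few tenths of a micrometre from the nearest fibrillarin signal.

With 488 shown green and 647 magenta, I expect two or three compact green foci per nucleus, most beside larger, lumpy magenta nucleolar patches, and an occasional focus farther away. The colours should stay largely separate, with a narrow gap or slight edge overlap. Foci above or below a nucleolus may appear to overlap it in projections, so I would judge adjacency in individual slices and orthogonal views.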